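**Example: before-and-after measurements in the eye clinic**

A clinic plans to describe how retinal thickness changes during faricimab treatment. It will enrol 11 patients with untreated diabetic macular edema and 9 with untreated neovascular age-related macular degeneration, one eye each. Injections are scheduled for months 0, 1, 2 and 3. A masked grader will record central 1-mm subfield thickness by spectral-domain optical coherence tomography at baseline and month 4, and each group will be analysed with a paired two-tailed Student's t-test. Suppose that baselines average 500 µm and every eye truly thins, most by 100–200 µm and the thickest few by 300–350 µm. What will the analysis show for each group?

The paired t-test was built for independent differences drawn from a roughly normal population, such as modest measurement variations around a common effect. One eye per patient supplies the independence. Normality is less secure, because a very swollen retina has more thickness to lose, and the few reductions of 300–350 µm create a tail. With only 9 or 11 eyes, that tail could inflate the standard deviation enough to matter.

Its size can be estimated. For significance, the mean reduction must exceed about 0.67 standard deviations with 11 eyes, or 0.77 with 9. Suppose two eyes in each group thin by 325 µm and the rest are spread around 150 µm. The mean is then roughly 180–190 µm and the standard deviation roughly 80 µm, a ratio above two. The scatter would have to be about three times larger to lose significance. Skew makes the exact p-values and confidence limits approximate, but cannot plausibly erase this margin.

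The thickness measurement has its own assumption, since automated segmentation works best on orderly retinal layers with clear boundaries. Cysts, subretinal material and pigment epithelial detachments can disturb these, especially at baseline in macular degeneration. However, the errors would need to approach the size of the thinning across many eyes. With a grader checking consistently defined boundaries, residual errors of a few tens of micrometres at most are more likely.

Both groups will therefore show a clear, statistically significant reduction, from about 500 µm to roughly 310–320 µm. The t statistics should be around 7–8, with p below 0.001 in each group and 95% confidence intervals extending roughly 50–65 µm either side of the mean change. Even a sign test would agree if every measured change is a fall, giving p of about 0.001 for the diabetic eyes and 0.004 for those with macular degeneration.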